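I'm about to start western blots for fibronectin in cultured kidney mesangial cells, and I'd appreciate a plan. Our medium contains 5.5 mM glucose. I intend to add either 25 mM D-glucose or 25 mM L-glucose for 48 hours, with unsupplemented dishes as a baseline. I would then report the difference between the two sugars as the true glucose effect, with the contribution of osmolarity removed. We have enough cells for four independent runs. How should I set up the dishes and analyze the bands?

Add a sorbitol group before you begin. Your proposed subtraction isolates what is specific to D-glucose, which may be only part of the glucose effect. L-glucose is just as much a reducing sugar, and any fibronectin it induces through that shared chemistry would be written off as osmotic. You could get a difference of zero from cells that do respond to glucose.

1. Make sterile 1 M stocks of D-glucose, L-glucose and sorbitol. Add 250 µL of stock to 9.75 mL of medium for an extra 25 mM. Give the baseline medium 250 µL of water.

2. Treat all four groups together for 48 hours in every run. Check the media with an osmometer, since the analysis assumes comparable osmotic loads.

3. Load each run on one blot, stay within the linear detection range, and normalize to total protein.

4. Calculate three differences with confidence intervals, using runs as replicates. Sorbitol minus baseline estimates the osmotic contribution. L-glucose minus sorbitol estimates the nonosmotic contribution common to both sugars. D-glucose minus L-glucose estimates the stereospecific contribution. They sum to the total change, although these labels assume additive effects.

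5. Compare D-glucose directly with sorbitol as well. Do not rest a claim on one group reaching significance while another misses it.

6. If all three additions raise fibronectin alike, report a probable osmotic effect. If both glucoses similarly exceed sorbitol, report evidence for a glucose effect that does not need metabolism. If D-glucose alone acts, suspect metabolism or stereospecific recognition.

7. If the sorbitol bands are hard to interpret, repeat with a chemically unrelated osmolyte that your cells tolerate.

I cannot predict whether L-glucose will be active in your cells, because that varies with the readout and the evidence is sparse. Its comparison with sorbitol will tell you. Showing that a shared response comes from glycation would take separate experiments.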